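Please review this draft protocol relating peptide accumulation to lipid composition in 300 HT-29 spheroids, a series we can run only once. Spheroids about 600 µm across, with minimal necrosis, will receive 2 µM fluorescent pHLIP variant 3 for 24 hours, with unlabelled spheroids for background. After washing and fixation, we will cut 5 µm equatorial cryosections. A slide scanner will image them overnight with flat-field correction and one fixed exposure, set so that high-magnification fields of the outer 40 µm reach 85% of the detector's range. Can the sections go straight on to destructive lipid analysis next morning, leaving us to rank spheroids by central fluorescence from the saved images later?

Once lipid analysis consumes the sections, the images are the only record of peptide accumulation. The ranking therefore depends on central fluorescence falling within the detector's usable range, yet the exposure is set entirely from the outer 40 µm.

That setting would be safe if the rim were the brightest region, as it often is for probes that penetrate poorly. However, pHLIP inserts into membranes at low pH, and a 600 µm spheroid is large enough to develop an acidic interior. With minimal necrosis, that interior still has plenty of intact membranes. A small peptide has 24 hours to travel 300 µm, and even an effective diffusion coefficient as low as 10 µm² per second gives a characteristic time of only a few hours. Binding will slow its advance, but the centre could well be brighter than the rim, which is bathed in buffered medium.

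With the rim at 85% of range, the centre needs to be only about 18% brighter to saturate. The strongest accumulators would then receive nearly identical values, erasing the differences to be compared with lipid composition. Flat-field correction cannot restore clipped pixels and may disguise them by making their values uneven. Background subtraction cannot restore them either.

Other concerns are smaller. Unlabelled spheroids account for autofluorescence, thin equatorial sections avoid attenuation with depth, and a single uniform scan should cause little differential bleaching. A centre dimmer than the rim would probably remain measurable.

Central saturation is thus a substantial and irreversible risk, and the sections should not go straight on under this protocol. The fixed exposure should be set from the brightest region of whole sections across several spheroids, with the peak near half of the range. Next morning, the raw images should be checked for saturated central pixels, and any affected sections rescanned at a shorter, calibrated exposure before they are released for lipid analysis.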